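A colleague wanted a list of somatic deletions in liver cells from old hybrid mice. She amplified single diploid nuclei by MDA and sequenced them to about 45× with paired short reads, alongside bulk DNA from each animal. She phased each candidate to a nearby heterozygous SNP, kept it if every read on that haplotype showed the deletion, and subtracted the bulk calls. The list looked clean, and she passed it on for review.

The list is probably missing about three in ten of the real deletions she could have phased. Aligners misplace or wrongly clip some junction reads, which then pass for reference, and her rule lets any one of them veto a call.

She should return to the unfiltered candidates and recount support against a consensus of the clipped sequence. With at least two supporting reads, a candidate should survive one non-supporting read on its own haplotype. Two such reads, or any deletion read on the opposite haplotype, at any linked SNP, should still eliminate it.

This admits more chimeras, so each nucleus needs its own support cutoff. She should divide the number of candidates with c supporting reads by the number of positions with c phaseable reads, then fit that rate as T(c) = k1 + k2·exp(−k3(c−2)), with nonnegative parameters. The exponential represents errors. The cutoff is the lowest count from which summed errors are under 10% of summed T. Nuclei with failed fits or no decay should be dropped. Her bulk subtraction should stay.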